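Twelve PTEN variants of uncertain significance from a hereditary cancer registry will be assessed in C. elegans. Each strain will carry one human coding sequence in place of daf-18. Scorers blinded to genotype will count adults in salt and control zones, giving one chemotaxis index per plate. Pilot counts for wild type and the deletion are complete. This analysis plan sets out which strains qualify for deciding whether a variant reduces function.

Every PTEN allele will be built as native promoter, GFP::T2A, PTEN and unc-54 3′ UTR, with the downstream selection cassette left in place. Simple swaps retaining the daf-18 3′ UTR will be ineligible, because even accurately integrated, transcribed reference PTEN can score as null there, concealing any loss of function. Which feature enables rescue is unresolved, so none will be dropped. Classification against the reference will proceed only if same-day plates, including wild type, show a reference-to-null difference comfortably above replicate scatter and an inactive G129E control near the null.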